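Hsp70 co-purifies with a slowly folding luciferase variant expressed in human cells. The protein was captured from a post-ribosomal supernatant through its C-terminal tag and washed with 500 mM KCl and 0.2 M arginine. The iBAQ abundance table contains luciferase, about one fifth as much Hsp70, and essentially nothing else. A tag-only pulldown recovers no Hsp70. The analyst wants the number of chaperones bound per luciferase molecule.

Recovered Hsp70 is the sum of that bound to the bait and that bound to anything accompanying it. With stalled ribosomes, harsh washing can remove the 40S and apparently open new chaperone sites on the 60S. This sample contains released protein without ribosomes, so that term vanishes, and the control excludes the tag and beads.

Because iBAQ scales approximately with molar amount, the ordinary ratio applies:

occupancy = Hsp70 iBAQ / luciferase iBAQ ≈ 0.2.

Report roughly 0.2 Hsp70 retained per luciferase, noting that more may have been bound before washing.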